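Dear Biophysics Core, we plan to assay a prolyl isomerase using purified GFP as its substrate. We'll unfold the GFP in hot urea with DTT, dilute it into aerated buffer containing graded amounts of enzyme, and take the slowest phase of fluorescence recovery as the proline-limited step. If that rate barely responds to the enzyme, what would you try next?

Dear colleagues, I would first revisit the decision to name a phase before identifying it. Once an analysis permits only one explanation for a delay, every other source of delay gets reported under that name. Feeding researchers run into this when they attribute a rat's entire pause to its latest meal, although earlier food and baseline waiting also contribute.

Your slowest phase may be waiting on oxidation. GFP preparations seem to include immature molecules that refold and then complete their chromophores, a step your enzyme wouldn't be expected to hurry. Mistaking it for isomerisation understates that rate roughly eightfold, and you could dismiss an active enzyme.

This phase can appear without any deliberate chromophore reduction, typically as 10–20% of recovery at around 0.02 min⁻¹. Please collect traces for over three hours, with early readings no more than 25 seconds apart, and fit three exponentials with free rates. Alongside, denature the same GFP variant with 5 mM dithionite and follow reoxidation in aerated buffer without it. If that rate agrees with your third, assign the phase to maturation and omit it from the folding fractions. Then look for catalysis in the middle phase, which should run near 0.15 min⁻¹ without enzyme.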